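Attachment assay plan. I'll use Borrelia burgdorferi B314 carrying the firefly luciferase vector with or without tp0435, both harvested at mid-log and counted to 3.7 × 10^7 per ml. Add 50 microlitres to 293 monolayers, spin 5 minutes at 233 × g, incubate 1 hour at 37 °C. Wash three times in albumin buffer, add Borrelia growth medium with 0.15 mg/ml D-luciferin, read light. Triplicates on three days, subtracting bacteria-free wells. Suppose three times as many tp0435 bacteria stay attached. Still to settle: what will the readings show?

Firefly luciferase uses luciferin, oxygen and ATP to make light. The 293 cells have no luciferase, so the signal above background comes from live spirochetes left after washing. With luciferin supplied equally, at roughly 0.5 mM, light should be proportional to the number of bacteria multiplied by the output per bacterium.

Output per bacterium depends on ATP and pH, so could a metabolic difference mimic or hide the difference in binding? One strain would have to be consistently much brighter per cell, by about threefold to account for or cancel this effect. Here both are B314 with the same reporter vector, harvested at mid-log and matched by count. They spend only an hour on the same cells, then the washes remove the old medium, and both are read in the same fresh, buffered growth medium. Each well receives about 1.9 million bacteria and retains only a fraction, too few to shift the pH or exhaust nutrients during a prompt reading. Tp0435 is a lipoprotein with no evident reason to alter ATP supply on that scale. Metabolic conditions should therefore affect the two strains about equally and largely cancel in the ratio.

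Growth will not contribute appreciably either, since Borrelia takes many hours to double. The brief spin brings both strains into contact with the monolayer alike, and the washes leave those that hold on.

The tp0435 wells should give about three times the light of the vector-only wells after subtracting the bacteria-free background. Raw readings will show a somewhat smaller ratio if that background is appreciable. Absolute light may vary between days, so I will average each day's triplicates, calculate that day's ratio and treat the three days as the independent replicates. Ratios clustering around three will mean that tp0435 increases attachment to 293 monolayers about threefold.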